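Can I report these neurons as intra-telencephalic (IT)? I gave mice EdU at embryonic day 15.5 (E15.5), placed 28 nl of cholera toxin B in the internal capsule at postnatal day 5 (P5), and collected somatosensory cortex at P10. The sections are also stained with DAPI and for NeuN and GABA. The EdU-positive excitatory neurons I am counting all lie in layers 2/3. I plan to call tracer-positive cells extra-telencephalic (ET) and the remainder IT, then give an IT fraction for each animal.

Yes, your plan is sound for these cells.

Assigning IT by exclusion goes wrong when the count includes early-born, deep-layer neurons. A small internal capsule injection labels mainly neurons born at E13.5 and misses nearly all of those born at E12.5. That earlier cohort also lacks callosal labeling, so calling it IT can make IT neurons seem to be born first. In that situation, you would identify IT neurons directly by saturating the corpus callosum with tracer at P5, before transient axons are pruned.

Your cells, however, all lie in layers 2/3. ET neurons and the troublesome early cohort sit in the deep layers, whereas excitatory neurons in layers 2/3 are essentially all IT. Your count therefore contains no hidden population for the injection to miss, and you need no extra surgery.

You can proceed as follows.

1. Confirm that the injection hit the internal capsule and that layer 5B is labeled in the same hemisphere, which shows that the tracer was transported.
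2. Outline layers 2/3 using DAPI, with the tracer channel hidden.
3. Count the EdU-positive, NeuN-positive, GABA-negative cells within that outline, using one EdU threshold throughout.
4. Score each cell for tracer. Expect almost none to be positive. If many are, look for leakage into the cortex or white matter along the needle track before calling them ET.
5. For each animal, divide the tracer-negative cells by all cells counted in step 3. Summarize these fractions across animals, noting which are littermates.
6. State in your methods that IT identity rests on laminar position, excitatory identity and the absence of subcortical labeling.

The result describes the projection class of your upper-layer cohort. It does not tell you which cortical targets those neurons will keep in adulthood.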